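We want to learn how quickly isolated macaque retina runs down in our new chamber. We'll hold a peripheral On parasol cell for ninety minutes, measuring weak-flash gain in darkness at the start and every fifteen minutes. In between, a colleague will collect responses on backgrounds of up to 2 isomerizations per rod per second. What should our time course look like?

Bleaching is the obvious worry, but those backgrounds consume a negligible share of the pigment. What matters more is that your time points differ in prior experience as well as age. Physiological states can outlast their causes. Worms raised warm make far fewer large gonad stress granules under a standard heat shock, possibly through acclimation.

Your colleague's backgrounds supply the prior experience. Darkness suppresses weak parasol responses, apparently less so after light, so your curve could stay flat or even climb while the tissue deteriorates. I can't predict the size, but you might overrate the chamber.

Dark gain is nonlinear, a little below peak and too sensitive to light history to track rundown. Finish any dark measurements before the first background. Then build your time course from fixed flashes on about 0.05 isomerizations per rod per second, starting immediately and letting gain settle at every return.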